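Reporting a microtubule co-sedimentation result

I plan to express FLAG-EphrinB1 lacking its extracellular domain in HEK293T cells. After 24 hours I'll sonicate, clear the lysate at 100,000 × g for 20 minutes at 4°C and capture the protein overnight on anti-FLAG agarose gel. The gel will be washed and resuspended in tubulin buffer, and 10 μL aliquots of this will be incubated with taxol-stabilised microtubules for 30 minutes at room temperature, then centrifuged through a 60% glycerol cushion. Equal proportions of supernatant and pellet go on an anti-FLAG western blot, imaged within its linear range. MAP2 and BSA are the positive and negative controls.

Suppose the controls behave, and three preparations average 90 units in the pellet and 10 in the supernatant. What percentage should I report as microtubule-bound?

The arithmetic gives 90/(90 + 10), or 90% pelleted, but I need to know what carried the protein down. Following it through the steps, I see that it is captured on anti-FLAG agarose, washed and resuspended, but never eluted. Each aliquot therefore contains EphrinB1 attached to beads, which are far larger than microtubules and will pass through the glycerol cushion on their own. Sample buffer will then release the protein into the pellet lane.

Could that be only a small background? I don't think so, because nearly all the protein enters the assay on beads. They could account for the entire pellet signal, with the 10 supernatant units reflecting leaching or bead carryover. MAP2 and BSA don't reassure me, since both are soluble and would behave properly regardless.

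I wouldn't report any percentage as microtubule-bound, because I'd expect about the same 90:10 split without microtubules. I'd elute with FLAG peptide, remove the beads and pre-spin the eluate at assay speed, keeping a compatible mild detergent present if the construct retains its transmembrane segment. Then I'd run it with and without microtubules and report the increase in the pelleted fraction.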